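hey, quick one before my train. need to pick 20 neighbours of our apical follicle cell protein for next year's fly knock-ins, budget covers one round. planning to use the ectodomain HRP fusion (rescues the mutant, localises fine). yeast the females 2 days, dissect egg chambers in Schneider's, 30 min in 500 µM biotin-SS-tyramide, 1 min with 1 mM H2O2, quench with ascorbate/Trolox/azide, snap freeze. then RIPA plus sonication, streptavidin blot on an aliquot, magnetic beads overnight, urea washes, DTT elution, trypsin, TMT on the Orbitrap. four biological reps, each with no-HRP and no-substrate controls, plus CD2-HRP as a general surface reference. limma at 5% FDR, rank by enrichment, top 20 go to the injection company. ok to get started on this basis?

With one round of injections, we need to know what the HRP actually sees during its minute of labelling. Ranking by enrichment assumes that tyramide radicals react close to the enzyme that made them. That feels safe because they are short-lived, the quoted radius is 20–300 nm, and 500 µM for one minute is the standard recipe. But the range depends on what is nearby to consume them. An enclosed, protein-packed compartment offers plenty of targets, whereas your HRP faces extracellular space in an epithelium with a basement membrane. Does the radius hold there?

Principles only make escape a possibility, and the rest comes from a small amount of experimental data on HRP in egg chambers. Under your conditions, the strongest biotin signal can lie on the basement membrane, roughly 7 µm from an apical bait, with local labelling much fainter. The likely, though unproven, reason is that excess radicals saturate nearby targets and travel onward. That labelling needs both enzyme and substrate, so it would beat both negative controls, and comparing against CD2-HRP may just compare two matrix-dominated samples. You could spend the knock-ins on proteins that are not neighbours.

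I would make one change before collecting. Label dissected chambers at 500, 50, 40, 20 and 10 µM, keeping the 30-minute soak and one minute of 1 mM peroxide, and image biotin against the bait through the full tissue depth. Start the proteomics only at a concentration giving coincident peaks and reliably detectable signal, likely near 10 µM.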